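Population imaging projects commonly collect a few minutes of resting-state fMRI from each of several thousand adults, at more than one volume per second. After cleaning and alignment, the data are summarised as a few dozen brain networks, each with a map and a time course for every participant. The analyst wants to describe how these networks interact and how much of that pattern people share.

A small model seems safest because it has few edges to estimate. However, a broad network contains subcomponents with distinct activity, and forcing them into one time course probably creates spurious edges. At 100–150 modes, stochastic PROFUMO (sPROFUMO) retains the broad networks and adds overlapping modes for their parts. Connectivity becomes sparser and far more alike across people, even with brief scans.

1. Smooth to about 5 mm FWHM and fit 25, 100 and 150 modes.
2. Count non-empty, non-artefactual modes at group and subject level. Classic PROFUMO may retain only about 40, and changing version alone may not suffice. Keep smoothness uniform across cortex and subcortex, and avoid subject-level SVD reduction.
3. Compute Tikhonov-regularised partial correlations, starting at 0.01, and apply z = atanh(r).
4. Measure consistency by correlating the matrices' upper triangles between participants.
5. Choose dimensionality by cross-validated prediction of a trait outside the main analysis.

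Shrinkage toward the group prior could also raise consistency. Therefore, recompute connectivity from time courses regressed without that prior, and confirm that split halves still identify individuals.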